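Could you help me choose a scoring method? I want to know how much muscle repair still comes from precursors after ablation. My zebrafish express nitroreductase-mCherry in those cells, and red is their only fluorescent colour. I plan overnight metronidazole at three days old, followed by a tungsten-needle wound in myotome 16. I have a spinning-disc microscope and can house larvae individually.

Notice that you will destroy the cells while relying on their marker. Markers often survive their owners and settle elsewhere. In PET cell tracking, radioactive metal from dead cells accumulates in bone, suggesting that cells have migrated there. Your dying precursors probably supply mCherry to injured fibres in a comparable way. With genuine repair scarce, even a few such fibres would exaggerate what the survivors do.

Existing fibres can become red within hours and then fade, with no fusion involved, so score each by its history. Prepare treated and vehicle larvae, with wounded and unwounded myotomes. At constant settings, collect 3D stacks after treatment but before wounding, a few hours later, and daily for three days. Leave out fibres that began red. Exclude and report those that redden briefly, only at wounds in treated fish. Count as candidate repair only fibres gaining lasting label from about one to two days, taking the exact window from your vehicle larvae.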